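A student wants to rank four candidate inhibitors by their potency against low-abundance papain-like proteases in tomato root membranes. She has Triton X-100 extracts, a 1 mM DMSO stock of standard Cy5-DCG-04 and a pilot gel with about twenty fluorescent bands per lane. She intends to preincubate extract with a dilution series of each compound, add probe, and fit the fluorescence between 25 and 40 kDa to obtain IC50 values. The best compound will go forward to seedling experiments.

**Question 1. What should she change before collecting dose-response data, and why?**

She should hydrolyse the probe to its free acid. The standard reagent is an ethyl ester, which helps it enter cells, where esterases unmask it. Extracts may do this poorly, and when targets are scarce, most ester-labelled bands can be nonspecific. That background persists however well a compound works, so a potent inhibitor could appear weak or incomplete. A competitor lane reveals background without removing it, and extra probe may increase it. The acid is probably more selective because its carboxylate helps position it in the active site.

**Question 2. How should she prepare and label the samples?**

Just before use, she mixes 1 µl of stock, 8 µl of water and 1 µl of 100 mM NaOH. This gives 100 µM probe in 10 mM NaOH and 10% DMSO. She leaves it for one hour at room temperature in darkness, and no longer, because base can damage the epoxide and dye.

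Meanwhile, she buffers the extract with 50 mM sodium acetate, pH 5.5, and 2 mM DTT. Aliquots receive a candidate, vehicle or 10 µM E-64 for 30 minutes. She adds 0.5 µl of probe per 50 µl reaction, giving 1 µM probe and a readily buffered 0.1 mM NaOH. After an hour at room temperature in darkness, she heats the samples in reducing SDS buffer, runs them and scans the gel.

**Question 3. Which signals belong in the fits?**

Only E-64-sensitive bands belong, each fitted separately. Remaining activity is (candidate signal − E-64 signal) / (vehicle signal − E-64 signal), and the resulting IC50 values apply to these incubation conditions.

Evidence for the acid's advantage is qualitative and comes from malaria parasite extracts. She should therefore first run both forms, with and without E-64, at equal loads on one gel. Competed bands should persist while others fade. If competed bands vanish, she should check the probe by mass spectrometry for the expected 28 Da loss, remembering that some proteases may prefer the ester.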